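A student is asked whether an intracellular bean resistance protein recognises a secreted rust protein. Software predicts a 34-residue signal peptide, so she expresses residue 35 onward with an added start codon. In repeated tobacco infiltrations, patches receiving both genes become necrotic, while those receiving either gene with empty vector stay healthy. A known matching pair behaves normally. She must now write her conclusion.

Question 1. When can choosing a construct from a cleavage prediction give the wrong answer?

It can mislead when a weak or absent response is taken to mean that the protein is not recognised. A distant predicted site may remove residues required for stability or detection. Testing the complete protein alongside several smaller deletions guards against that false negative.

Question 2. Which observation decides whether that concern applies to her?

Her shortened protein already produces reproducible necrosis with the resistance protein. Although 34 residues is a long prediction, what remains is evidently sufficient for a response. The healthy single-gene patches show that neither partner kills the tissue alone. There is no negative result to explain, and a silent construct of another length would not cancel this positive one.

Question 3. What should she write, and must she clone anything more?

She should report evidence that the resistance protein recognises the candidate in this assay, stating which residues she expressed and describing the controls. Further constructs are unnecessary for that conclusion. She should continue to call the cleavage site predicted, because she has not measured where the fungus processes the protein.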